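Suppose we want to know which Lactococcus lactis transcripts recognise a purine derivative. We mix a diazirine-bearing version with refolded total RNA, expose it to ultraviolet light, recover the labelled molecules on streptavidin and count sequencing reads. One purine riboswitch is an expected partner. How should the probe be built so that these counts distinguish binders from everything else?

Crosslink with a compact alkyne probe, click on desthiobiotin afterwards, and compare with a matched ligand-free probe. A simple model shows why.

Let S be the fraction of target captured through ligand binding, and B the fraction of any transcript captured nonspecifically. If a fraction y survives processing, target recovery is about y(S + B), while unrelated recovery is yB. Enrichment is therefore

E = (S + B)/B = 1 + S/B.

The yield cancels. Losing about half the material during clicking and cleanup leaves E unchanged, provided enough remains to sequence.

Preinstalled desthiobiotin, however, raises B, apparently because weak tag or linker contacts become crosslinks. As B grows, E approaches one and the target disappears into noise.

Free ligand removes S, so target recovery can drop convincingly even when E is too small for sequencing to detect. We must therefore measure background too.

Use RT-qPCR of the riboswitch and two unrelated transcripts to maximise E over 10–100 µM, then sequence triplicates against the ligand-free control. Experimental support is limited to one riboswitch system, so verify E yourself.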